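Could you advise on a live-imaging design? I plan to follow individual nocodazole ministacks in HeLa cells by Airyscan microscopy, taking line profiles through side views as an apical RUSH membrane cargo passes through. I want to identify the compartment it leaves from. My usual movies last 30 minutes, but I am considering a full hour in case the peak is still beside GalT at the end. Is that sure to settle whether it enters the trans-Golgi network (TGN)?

No, but record the full hour anyway. In these ministacks, cargo can appear parked at the trans-Golgi and reach the TGN afterwards, so your usual movie could wrongly suggest bypass. The catch is that late frames show only what has not yet left. An unresolved peak might blend cis and TGN pools, or much of the cargo might really leave from the trans cisterna while a slower remainder moves on. Following one stack live does not separate pools that the optics cannot resolve.

1. Record for 60 minutes at 37 °C, spacing frames to limit bleaching. In matched stained samples, scale the profiles from GM130 at 0 to TGN46 at 1 and mark where GalT falls.

2. Check the behaviour in your cells, since labs get different results. Release parallel dishes with cycloheximide and fix them at 25, 40, 60 and 90 minutes. Measure cargo position and the intensity left in the ER and Golgi. You are looking for movement beyond GalT while the ministacks are still bright.

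3. Since you want to name the exit compartment, prepare immuno-electron microscopy samples at 25 and 40 minutes. Label 50-nm cryosections with 10 nm gold for cargo and 5 nm gold for GM130. Count particles in every cisterna and the morphologically identified TGN in more than 15 stacks. This can uncover TGN cargo that your profiles miss, although it will not identify budding sites.

Should the peak remain at GalT after the ER and cis pools have emptied, test for trans-Golgi exit by electron microscopy under the conditions of your movies. Should the ER stay loaded, or just a trace arrive at TGN46, call the route unresolved. If a substantial share travels beyond GalT, keep the hour-long movies and make no bypass claim.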